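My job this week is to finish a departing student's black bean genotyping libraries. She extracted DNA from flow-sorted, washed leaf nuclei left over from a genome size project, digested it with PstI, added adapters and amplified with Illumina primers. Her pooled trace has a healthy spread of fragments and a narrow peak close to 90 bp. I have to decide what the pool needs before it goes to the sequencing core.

With total bean leaf DNA, I would suspect that the primers had copied mitochondrial DNA at this size, and I would turn to Triton X-100 depletion and two-step PCR at 72°C. But she started from sorted, washed nuclei, so the mitochondria were already removed. Ordinary primer dimer is the sensible reading, and another organelle depletion would gain me nothing. I'll cut 200 to 500 bp from a gel, confirm on a fresh trace that the small peak is gone, measure the concentration and send the pool off.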